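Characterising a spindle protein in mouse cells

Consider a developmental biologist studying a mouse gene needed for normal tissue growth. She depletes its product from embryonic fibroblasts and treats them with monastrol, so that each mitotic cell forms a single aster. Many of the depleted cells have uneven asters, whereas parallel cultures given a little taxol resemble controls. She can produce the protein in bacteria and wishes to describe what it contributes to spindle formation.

Uneven asters corrected by taxol are associated with rapid plus-end growth, which invites the conclusion that the missing protein was an inhibitor. However, the loss of a protein that polymerises and stabilises microtubules can look identical. The phenotype is therefore a screen, and direction must be determined separately.

Begin by quantifying asymmetry after three hours in 70 µM monastrol, with and without 2 nM taxol. A rescued increase indicates a part in spindle microtubule dynamics.

Next, examine regrowth. Hold control and depleted cultures on ice for one hour, supply warm medium, and fix a series of time points. Calculate prometaphase spindle volume from z-stacks. Delayed recovery suggests that the protein favours assembly. A sample fixed before warming is essential, as cold-resistant remnants can hasten recovery without faster polymerisation.

Then examine polymerisation by incubating 1 µM purified protein, 1 mM GTP and 2.5–5 µM tubulin at 37 °C. Select a tubulin level at which neither buffer nor BSA controls assemble. Monitor absorbance at 340 nm and inspect the product by microscopy, because aggregates and bundles also scatter light. Detecting an inhibitor requires enough tubulin for the controls to polymerise.

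Finally, examine stability. Polymerise 12 µM tubulin for one hour without taxol, across protein concentrations up to about 5 µM. Chill for 30 minutes and centrifuge in the cold. Compare the surviving fraction, pellet/(pellet + supernatant), with that in buffer alone.

A role is assigned when cellular and biochemical findings concur, even against the customary reading of the asters. Bulk assays merge nucleation, elongation and stability, so conclusions about plus-end speed additionally require EB3 comet tracking during mitosis.

This caution derives from limited work in human cells, and experience elsewhere is inconsistent. Readers should test it in their own material by comparing the direction suggested by the asters with the outcome of these assays.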